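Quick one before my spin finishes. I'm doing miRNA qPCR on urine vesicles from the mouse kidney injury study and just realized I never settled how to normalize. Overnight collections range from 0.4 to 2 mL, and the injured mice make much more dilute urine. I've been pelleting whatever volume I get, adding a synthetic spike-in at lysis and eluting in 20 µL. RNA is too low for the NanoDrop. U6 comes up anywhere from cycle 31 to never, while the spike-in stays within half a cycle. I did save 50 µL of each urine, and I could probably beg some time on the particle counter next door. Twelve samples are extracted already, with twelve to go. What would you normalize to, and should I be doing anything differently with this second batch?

I'd correct to the spike-in, then normalize to the total creatinine in the urine you pelleted (concentration times volume), which handles both dilution and unequal input. Drop U6. Your spike-in shows that extraction is consistent, but it can't correct for how much material went in.

Keep the second batch's protocol the same, and record both collected and pelleted volumes. If the batches aren't balanced for injured and control mice, any change would be especially hard to separate from biology. Reverse transcribe all 24 together, mix groups across plates and include batch in the analysis.

Use the saved urine for an enzymatic creatinine assay, testing around 1:10 and 1:20 first. Creatinine excretion can fall in acute injury and inflate your ratios, so also calculate miRNA excreted per hour, using collection time and the fraction of urine pelleted. Agreement is reassuring. If they disagree, favor the hourly figure, provided collections were complete.

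The particle counter is optional, since protein aggregates count too and injury may change vesicle release. Spare effort is better spent testing three or four abundant miRNAs as references, using their mean Cq if they prove stable across groups.

Before you discard this spin's supernatant, freeze it. It works for creatinine and albumin, and spares your 50 µL aliquots.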